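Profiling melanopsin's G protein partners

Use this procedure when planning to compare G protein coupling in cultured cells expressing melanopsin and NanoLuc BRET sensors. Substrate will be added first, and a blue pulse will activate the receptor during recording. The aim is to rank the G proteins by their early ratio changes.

1. Pulse cells containing each sensor and substrate, without melanopsin, tracking both channels and their ratio from baseline through three minutes afterward. Five seconds at 440 nm transiently dims RLuc8 with coelenterazine-h and falsely raises an ERK sensor's ratio, conceivably through excited substrate affecting the enzyme. This control shows whether NanoLuc is also susceptible.
2. Try 490 nm, excluding 440 nm, which spares that RLuc8 sensor. For CRY2, 100 ms at 55 µW/cm² works; confirm melanopsin activation independently.
3. If control ratios move, reduce the dose and repeat both checks. Rank partners using a pulse that activates melanopsin and leaves every control flat.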